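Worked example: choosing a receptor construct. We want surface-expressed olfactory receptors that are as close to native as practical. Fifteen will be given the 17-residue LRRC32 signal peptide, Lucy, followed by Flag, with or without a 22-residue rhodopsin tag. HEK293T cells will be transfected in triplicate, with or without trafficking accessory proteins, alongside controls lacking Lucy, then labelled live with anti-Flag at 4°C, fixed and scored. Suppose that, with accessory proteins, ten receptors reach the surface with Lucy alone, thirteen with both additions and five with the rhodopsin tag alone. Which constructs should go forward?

The useful distinction is what remains on the mature receptor. Lucy is a cleavable signal peptide, removed during entry into the endoplasmic reticulum, whereas the rhodopsin tag stays attached. Lucy alone therefore leaves essentially a Flag-tagged receptor, while the combination leaves 22 additional foreign residues.

You might worry that cleavage could fail or remove Flag. However, Flag lies downstream of the cleavage site, and live staining at 4°C shows that it is present and exposed outside the cell. An uncleaved fraction is possible, but with a natural signal peptide it is unlikely to be large enough to reverse your preference.

Take forward Lucy-Flag without the rhodopsin tag for the ten receptors that reach the surface that way, keeping the accessory proteins. Use Lucy-Flag-rhodopsin for those that need both additions, which means three more if the ten are all among the thirteen. The rhodopsin tag alone offers no general advantage and is worth keeping only if it rescues a receptor that both Lucy designs miss. Otherwise, the remaining two need further optimisation.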